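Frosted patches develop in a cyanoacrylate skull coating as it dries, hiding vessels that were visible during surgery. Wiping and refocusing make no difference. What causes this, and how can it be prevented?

The likeliest cause is moisture, which makes cyanoacrylate cure abruptly into a white, scattering layer. Blooming and poor bonding can look similar, so check the depth of the patches under a dissecting scope.

1. Cloudiness within the glue suggests damp bone. Remove all periosteum, stop any oozing and let the skull dry before coating. Keep saline away until it has cured.
2. A matte surface suggests blooming, where glue vapor settles back as frost. Use fresh, low-bloom glue in two or three thin coats, curing each under gentle airflow. Skip accelerator, which can also whiten it.
3. Silvery patches against the bone suggest lifting. Clean the skull more thoroughly and use a runnier first coat.

For a quick test, put a drop of mineral oil on a cured patch. If vessels reappear, the problem is surface roughness, and cleaning off the oil and adding clear nail polish or optical adhesive should restore the view. Otherwise, the patch needs careful removal and recoating under anesthesia, or masking in analysis.

Try your bottle on a dry slide before the next surgery. Both cyanoacrylate and Metabond can develop patches as they set, even on dry bone. If frosting persists or you need both hemispheres clear, switch to NOA61 optical adhesive under a coverslip, which lets you remove defects before curing it with UV. Results vary between labs, so check clarity in a pilot animal first.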